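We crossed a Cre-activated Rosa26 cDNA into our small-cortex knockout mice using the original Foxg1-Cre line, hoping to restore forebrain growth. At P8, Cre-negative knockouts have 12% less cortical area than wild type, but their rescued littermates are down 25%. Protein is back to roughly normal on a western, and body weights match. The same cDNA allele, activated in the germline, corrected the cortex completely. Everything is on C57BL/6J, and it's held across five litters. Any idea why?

The likeliest cause is the Foxg1-Cre allele itself. The original line replaces the Foxg1 coding region with Cre, so every rescued pup is also a Foxg1 heterozygote, and these have a smaller cortex on C57BL/6J. Your Cre-negative littermates have both copies, so a working rescue could be hidden beneath the driver's own defect. The complete germline rescue fits, and shows that the cDNA is functional and tolerated.

The quickest test is to measure P8 cortical area in Foxg1-Cre mice with neither the knockout nor the cDNA, alongside wild-type littermates. You may already have suitable brains. Add Foxg1-Cre knockouts without the cDNA, since they are the proper baseline for your rescue.

- If Cre-only mice are also down about 25%, and Cre-positive knockouts without the cDNA are smaller still, your rescue is probably complete.
- If rescued mice fall between those two groups, rescue is partial. The gene may be needed before Cre comes on or outside the Foxg1 lineage. Check sections for patchy expression too, which a western can hide.
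- If Cre-only mice are near normal but Cre-positive knockouts are badly affected, the knockout probably sensitizes the cortex to reduced Foxg1 or to Cre toxicity.

For the next cross, I'd switch to Foxg1-IRES-Cre, which preserves the Foxg1 coding sequence and gives similar early telencephalic coverage. Emx1-IRES-Cre is better if you want to test cortical progenitors specifically, though it starts a little later, around E10.5, and misses the ventrally derived interneurons. I'd avoid Nestin-Cre here, because it recombines inefficiently in early cortical progenitors and has its own growth phenotype.

Keep a Cre-only group with whichever driver you choose, start with six to eight pups per genotype across several litters, and measure thickness as well as area, blind to genotype. Genotype tails for the recombined Rosa26 allele too, since unnoticed germline recombination would make whole-body rescue look forebrain-specific.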